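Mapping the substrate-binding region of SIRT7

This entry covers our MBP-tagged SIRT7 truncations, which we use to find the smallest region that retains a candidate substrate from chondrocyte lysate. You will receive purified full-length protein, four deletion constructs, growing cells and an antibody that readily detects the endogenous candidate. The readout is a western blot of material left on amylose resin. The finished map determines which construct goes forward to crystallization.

Begin a day before harvest. In routinely grown cells, the candidate may already be deacylated and bind even full-length bait poorly. Blank truncation lanes then say nothing about the binding region, however good the input looks.

1. Culture half the dishes with 10 mM nicotinamide for 24 hours and half with vehicle. This step matters most, because modified prey has to accumulate in living cells. No extraction buffer restores it. The supporting evidence covers only one protein pair, so tune dose and time against acylation, abundance and survival.
2. Extract on ice for 30 minutes in 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors. Spin for 10 minutes at 14,000 × g. Check the pellet, since nuclear extraction is needed only if the prey remains there.
3. Offer about 500 µg of each extract to 30 µg immobilized full-length bait, and separately to MBP resin to reveal nonspecific sticking. Bind overnight at 4°C, omitting NAD⁺ to limit catalysis, and wash five times with extraction buffer.
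4. Calculate bound signal over matching input, so that increased expression is not mistaken for better binding.
5. Lyse spare dishes with 10 mM nicotinamide and 1 µM trichostatin A to preserve modifications, then immunoprecipitate the candidate. Blot for several acyl groups, as propionylation can rise while acetylation stays faint. Whether these inhibitors help during bait binding is untested.
6. Once full-length capture is clear, run equimolar truncations against a single batch of the extract that supported it. Include full-length bait every time, because a loss is interpretable only beside a working positive control.

Record the result as a binding map. Nicotinamide acts across the sirtuin family, and only a direct enzyme assay can identify which modification, if any, SIRT7 removes.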